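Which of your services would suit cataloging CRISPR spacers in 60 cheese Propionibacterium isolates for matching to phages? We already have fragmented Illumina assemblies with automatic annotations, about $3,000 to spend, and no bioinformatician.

I'm an AI assistant, so I have no services to sell, but you can probably do this with free web tools and your existing assemblies. I would keep the money for a little freelance help and selective resequencing.

Start with five isolates in the CRISPRCasFinder web server, using the assembly FASTA files, since automatic annotations often miss arrays. Once you are comfortable, do the rest. Keep arrays at evidence levels 3 and 4, plus shorter ones with the same repeat. If the spacers in a short array all start or end with the same several bases, compare with the repeat from a long array and trim off any leftover repeat, which would spoil phage matches. Record the isolate, contig, position and sequence of each spacer in a spreadsheet, and merge duplicates, including reverse complements. Flag arrays at contig ends, because Illumina assemblies often break at repeats and those lists may be incomplete.

Search the unique spacers with CRISPRTarget or NCBI BLAST adjusted for short sequences, keeping nearly full-length matches with up to three mismatches. Include dairy Propionibacterium phages, and use BLAST on a public Galaxy server to search your own assemblies for prophage targets, discarding hits to the arrays themselves. Expect many spacers to match nothing. A match suggests past exposure, so confirm any resistance that matters with a plaque assay.

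As a rough budget, allow $1,000 to $1,500 for a freelancer or university core to batch the analysis, and get a quote first. Ask for a spacer FASTA file, a table of spacers by isolate, a filtered list of phage hits and a script you can rerun. Send the raw reads too, as they can contain spacers that the assemblies lost.

Hold the remainder for broken arrays in the isolates you care about most. PCR and Sanger sequencing suit one or two short gaps, while Nanopore sequencing, at roughly $100 to $200 per genome, is better for long arrays. If you only need phage matches, spacer order hardly matters and you may need neither.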